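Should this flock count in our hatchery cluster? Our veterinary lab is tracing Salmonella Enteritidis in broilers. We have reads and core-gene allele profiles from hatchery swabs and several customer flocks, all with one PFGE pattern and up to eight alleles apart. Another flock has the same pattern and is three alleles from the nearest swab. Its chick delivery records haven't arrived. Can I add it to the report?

A bacterial lineage can spread to several unconnected businesses, so an unrelated isolate can be fewer alleles from a cluster member than the members are from each other. Your three alleles therefore cannot settle this. What matters most is whether the flock belongs to the hatchery's clade.

1. Sequence plenty of hatchery isolates to distinguish shared variants from individual ones. Include unrelated PFGE matches and an outgroup, such as the same sequence type with another pattern.

2. Call alleles both with and without assembly and combine the results (summary calls in BioNumerics). Assembly-based calls alone are acceptable, but assembly-free core calls alone can misplace isolates. Ignore missing loci pairwise.

3. Build a neighbor-joining tree rooted on the outgroup. It accommodates unequal rates of change, whereas UPGMA can attach a nearby outsider before a divergent member. Single linkage also relies on raw distance, and minimum spanning trees can be ambiguous.

4. Count the flock provisionally if it lies within the clade of hatchery isolates and linked flocks. Show the distances beside the tree.

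5. Confirm with whole-genome MLST, SNPs or both, however close the match. For SNPs, map to a close, preferably closed reference, remove variants occurring three or more within 1,000 bases, and build a bootstrapped maximum likelihood tree. Recount SNPs with the outgroup removed.

6. Verify that known unrelated isolates fall outside, and list the variants separating each excluded isolate from all members. Where methods conflict, examine the reads, because indels, intergenic changes and tandem repeats are counted differently. Then decide with the delivery records in hand.

Support for this approach is limited and comes from Listeria, so use those unrelated isolates to check that it works for your Salmonella.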